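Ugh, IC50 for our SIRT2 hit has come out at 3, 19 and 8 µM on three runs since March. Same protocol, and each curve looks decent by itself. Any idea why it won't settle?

I'd first suspect that the amount of dissolved compound varies, since steady degradation wouldn't make potency fall and recover. Next come differences in preincubation time, which matter for slow binders, and in NAD+ or enzyme quality.

Run old and freshly made stocks on one plate, with 5 and 30 minute preincubations and a reference such as SirReal2. Include a top dilution that you've spun hard. If the stocks differ or spinning reduces potency, use single-use aliquots, dilute serially in DMSO and lower the top concentration. If timing matters, standardise it.

Should the reference also wander between days, use fresh NAD+ and enzyme, and keep substrate conversion below about 15%. Before any of this, refit your three curves with the same plateau constraints, as fitting alone can shift an IC50.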